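A plankton ecologist would naturally assume that genus-specific primers amplify one genus. In Arctic water, however, primers for the diatom *Pseudo-nitzschia* also amplify a cold-water diatom outside it, yielding a believable product and inflating the species count. Exclusivity shown among one set of neighbours may fail among another.

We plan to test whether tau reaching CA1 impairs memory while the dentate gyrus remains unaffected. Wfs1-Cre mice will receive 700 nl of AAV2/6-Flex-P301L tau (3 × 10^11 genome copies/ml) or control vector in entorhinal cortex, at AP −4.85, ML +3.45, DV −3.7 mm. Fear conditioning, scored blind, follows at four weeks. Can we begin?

This design also lets one identifier vouch for everything it selects, so any local population that shares it passes unnoticed. The driver stands in for the primers, and the injection site for the sampled water. The outsiders may be dentate-projecting stellate cells, although that is unproven. A memory deficit involving dentate tau would be blamed on CA1.

Revise the coordinates first. Wfs1-Cre does not by itself keep tau out of the dentate: DV −3.7 produces spread there, with weaker CA1 labelling, whereas −3.3 produces CA1-selective spread. A stray PCR product can be subtracted afterwards, but a pathway's effect on behaviour cannot. Use −3.3, confirm the projection in a reporter pilot, and measure tau in both subfields of every tested mouse.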